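Can several agreeing markers all mislead? In stool from people with short bowel syndrome, most genes of a bacterial bile acid pathway turn up even when its products are scarce, probably because other bacteria carry similar genes. A more selective gene, baiE, makes a better guide. Agreement adds little when an impostor can satisfy every criterion.

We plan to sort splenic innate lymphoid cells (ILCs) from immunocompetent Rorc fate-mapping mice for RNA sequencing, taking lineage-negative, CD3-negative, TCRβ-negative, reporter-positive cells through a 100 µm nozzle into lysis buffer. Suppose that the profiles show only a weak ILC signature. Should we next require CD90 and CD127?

Here too a checklist defines identity, and extra criteria help only if the unwanted population fails them.

| Stool | Spleen |
|---|---|
| Bacteria lacking the pathway | αβ T cells with little surface receptor |
| Widely shared genes | Reporter, CD90 and CD127 |
| Overcalled capacity | T cell RNA credited to ILCs |

T cells would pass both new tests and keep diluting the signature. They can make up roughly 40–80% of this gate despite CD3 and TCRβ exclusion.

The useful marker here identifies the intruder, whereas baiE identifies the target. CD5 stays high on these T cells, so give it its own channel and sort only CD5-negative cells. Set the boundary with a fluorescence-minus-one control and the sample's own T cells. Before sequencing again, compare both CD5 fractions by quantitative PCR for the T cell receptor transcript Trac, which should be concentrated in the discarded fraction.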